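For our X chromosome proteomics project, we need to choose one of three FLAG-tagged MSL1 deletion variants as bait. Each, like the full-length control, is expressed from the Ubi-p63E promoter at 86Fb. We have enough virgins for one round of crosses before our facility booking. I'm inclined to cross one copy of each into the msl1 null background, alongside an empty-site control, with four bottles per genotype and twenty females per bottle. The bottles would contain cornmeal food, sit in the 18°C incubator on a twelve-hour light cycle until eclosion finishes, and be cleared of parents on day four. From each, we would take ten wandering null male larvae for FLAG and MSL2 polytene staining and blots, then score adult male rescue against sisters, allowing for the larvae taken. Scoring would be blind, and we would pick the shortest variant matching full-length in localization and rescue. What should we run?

With one promoter and one landing site, our variants should be transcribed comparably. A deletion could still leave the protein degraded, loose in the nucleoplasm or spread over autosomes, but the blots and paired staining should expose that. Maternal MSL1 is unlikely to fake rescue, since it does not carry null males to adulthood. Sisters should be a fair denominator because they lack the MSL2 needed to assemble the complex, and we already allow for sampled larvae and late eclosers.

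What happens to the brothers that aren't null, though? They share the bottles, carry a working msl1 allele and survive whatever the transgene does. Since msl1 is on the second chromosome, we are presumably recognizing them by CyO, and Curly weakens at 18°C, sometimes to nearly straight wings. Balancer males could therefore land in our rescued-male count, while balancer females swell the count of null sisters. Blind scoring would not help, because every scorer sees the same misleading wings.

The empty-site bottles would reveal this as apparent rescue, but only after we had spent our virgins, and variation between bottles would make it hard to subtract. We cannot be sure how weak Curly would be in our stocks, and an independent adult marker would remove the concern. If we are relying on wings, however, we risk making a partial rescuer look like full-length. Whatever marker identifies our null larvae will not necessarily be scorable in adults. Nothing in the design needs the cold, either: Ubi-p63E works well at 25°C, and 18°C roughly doubles development time ahead of our booking.

We'll raise the bottles at 25°C, where Curly is dependable, and keep the crosses, sampling and blind scoring as planned. The shortest variant that matches full-length in localization and rescue becomes our bait.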